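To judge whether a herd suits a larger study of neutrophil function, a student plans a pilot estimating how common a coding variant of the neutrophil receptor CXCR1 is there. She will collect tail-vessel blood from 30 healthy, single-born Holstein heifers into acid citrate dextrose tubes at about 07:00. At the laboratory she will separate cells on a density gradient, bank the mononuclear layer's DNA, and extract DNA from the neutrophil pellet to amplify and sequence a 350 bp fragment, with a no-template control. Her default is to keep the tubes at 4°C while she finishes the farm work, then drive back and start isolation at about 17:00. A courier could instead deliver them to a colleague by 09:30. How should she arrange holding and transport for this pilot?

Ten hours in the cold would worry me for a neutrophil function assay, since the cells can change their responsiveness, shift in density and begin to die. But the function work belongs to the later study. All this pilot needs from each heifer is her sequence across 350 bp, so the question is whether waiting could change or lose that genotype.

Could the DNA degrade too far? Citrate binds some of the divalent ions that nucleases need, and the cold slows them further. Even DNA broken into pieces of a few kilobases would supply plenty of intact templates for such a short product.

The gradient is more likely to suffer, because stored neutrophils may end up in the mononuclear layer, and other cells may enter the pellet. Still, a millilitre of bovine blood holds a few million neutrophils at about 6 pg of DNA each. Recovering just one percent would give around a hundred nanograms, enough for several PCRs. Purity doesn't matter either, since lymphocytes and neutrophils carry the same inherited CXCR1 alleles. That also covers the banked DNA as a source of genotypes.

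Might the blood itself misrepresent the animal? Cattle twins often exchange blood stem cells before birth, but these heifers are single-born, and any rare chimerism from a lost twin would be the same at 09:30 as at 17:00. If the variant affected neutrophil survival, it could alter an animal's DNA yield, but both alleles of a heterozygote sit in the same cells and would be lost together. Reagent contamination is covered by her no-template control.

The main limit is that 60 alleles give only a rough frequency, within about 13 percentage points either way for a common variant, and faster delivery won't narrow that.

So the courier would buy fresher cells without improving her answer. She should keep the tubes at 4°C, drive them back cold and start isolation at about 17:00, as planned.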